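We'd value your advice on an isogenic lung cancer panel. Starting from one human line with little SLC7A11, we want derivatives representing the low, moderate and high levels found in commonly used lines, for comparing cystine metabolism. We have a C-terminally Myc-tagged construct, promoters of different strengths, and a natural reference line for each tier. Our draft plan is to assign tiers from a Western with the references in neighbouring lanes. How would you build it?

SLC7A11 bands broadly track cystine uptake among unmodified lines, but that scale can fail after engineering. A low-expressing human cancer line can need more tagged protein than a naturally moderate line to reach the same uptake. Your Western could thus put a weak importer in the moderate tier and a moderate importer in the high tier.

Define the tiers by measuring [14C]cystine uptake per microgram of protein in your references and parent, using unstressed cultures and erastin as the specificity control. For orientation, moderate lines run at about two to five times low lines, and high lines at about ten times.

Use your promoters to produce a wide expression range, deliberately including bands stronger than the references. Then assay the derivatives alongside the natural lines. The mismatch is known at moderate uptake and isn't established at the high end, but use uptake for that tier as well.

Fill each slot with the derivative that imports like its reference, allow it a stronger band, and catalogue the panel by fold uptake.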